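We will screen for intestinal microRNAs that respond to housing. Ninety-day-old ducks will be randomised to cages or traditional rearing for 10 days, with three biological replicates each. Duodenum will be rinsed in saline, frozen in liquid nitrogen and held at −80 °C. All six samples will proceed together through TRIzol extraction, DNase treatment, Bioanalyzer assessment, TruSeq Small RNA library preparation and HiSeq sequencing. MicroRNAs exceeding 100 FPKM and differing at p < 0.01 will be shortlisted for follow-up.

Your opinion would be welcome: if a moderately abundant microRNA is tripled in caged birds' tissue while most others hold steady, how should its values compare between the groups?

Randomising the birds and processing all six samples together makes this a fair comparison. Adapter ligation favours some microRNAs over others, but a given sequence carries the same bias in both groups, so it largely cancels in the ratio.

Because FPKM expresses a share of the library, it is worth asking whether the increase could inflate the total enough to hide itself. That would require the microRNA to make up a large fraction of the reads. A moderately abundant one might contribute roughly 0.1 to 1%, and even at 1%, tripling enlarges the total by only 2%, giving a measured ratio of about 2.94. With most other microRNAs steady, the distortion is negligible. Such a microRNA will also clear 100 FPKM comfortably, with little counting noise, although reaching p < 0.01 with three replicates will depend on how closely the birds agree.

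Its values should average about three times higher in caged ducks than in traditionally reared ducks, a log2 fold change near 1.6, while most other microRNAs remain near a ratio of one.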